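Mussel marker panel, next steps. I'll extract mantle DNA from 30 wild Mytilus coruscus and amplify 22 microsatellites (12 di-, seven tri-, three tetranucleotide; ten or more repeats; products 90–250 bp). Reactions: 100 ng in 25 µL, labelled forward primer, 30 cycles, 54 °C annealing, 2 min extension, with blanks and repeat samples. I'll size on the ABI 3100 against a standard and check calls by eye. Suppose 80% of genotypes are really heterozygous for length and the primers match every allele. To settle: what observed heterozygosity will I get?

Let's follow the two alleles of a heterozygote from the mussel to the spreadsheet. We start with 30 animals at 22 loci, or 660 genotypes, of which about 528 are heterozygous. Mantle can contain gonad, but a mass of the animal's own gametes carries both nuclear alleles equally. Extraction has no reason to favour either, and 100 ng gives us tens of thousands of genome copies, so neither gets left behind by chance. Any carried-over inhibitor would tend to cost us a whole reaction, leaving missing data.

Next we anneal the primers. This is where mussel microsatellites commonly lose alleles, through mutations in the flanking sequence, but we have stipulated that every allele matches. Could the longer one then fall behind during extension? It may give a smaller peak, but our products are only 90–250 bp, with two minutes to finish and plenty of template. Complete disappearance should be rare.

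During copying, some product turns into stutter, especially at the twelve dinucleotide loci. If two alleles differ by one repeat, the shorter sits on the longer one's stutter peak and could be overlooked. However, it raises that peak well above the usual stutter proportion, and the capillary resolves the two positions, so checking by eye should recognise most such pairs. To pull 0.80 down to 0.70, we would have to miscall 66 heterozygotes, one in eight overall, or nearly a quarter of those at the dinucleotide loci if the errors all fell there. A rough error rate of one or two percent is more plausible, and would cost us only about 0.01 to 0.02.

Both alleles therefore reach the final call in nearly every case. We should get an observed heterozygosity of about 0.80, perhaps a point or two lower, which is around 24 heterozygotes among 30 mussels at an average locus.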